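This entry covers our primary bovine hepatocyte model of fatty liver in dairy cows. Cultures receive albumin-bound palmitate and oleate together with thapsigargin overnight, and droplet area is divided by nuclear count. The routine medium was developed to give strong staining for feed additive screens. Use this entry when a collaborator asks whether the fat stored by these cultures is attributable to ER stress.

1. Prepare 0, 50, 100 and 200 µM palmitate, each with 25 µM oleate. Simply adding the chaperone TUDCA to screening medium risks a false negative, because heavy palmitate loading can conceal rescue entirely.
2. Split each load into wells with and without 1 µM thapsigargin, each with and without prior 500 µM TUDCA. Include carrier and single-drug wells. Every load needs its own baseline because fatty acids cause storage by themselves.
3. Record lipid per cell for fatty acids only (F), added thapsigargin (S), and both drugs (R). Calculate (S − F)/S to learn how much the stressor contributes.
4. Assess rescue, (S − R)/(S − F), at the lightest load where S is clearly above F, and repeat independently. A small gap makes the ratio unstable.
5. Confirm stable nuclear counts and lower CHOP and spliced XBP1 with TUDCA at about 4 hours. Otherwise, the lipid result is hard to interpret.
6. Pilot these doses before relying on them, since they derive from limited human cell work.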